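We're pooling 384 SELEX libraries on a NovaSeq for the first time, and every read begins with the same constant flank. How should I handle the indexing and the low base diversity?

Use 384 unique dual index pairs, ideally 10 bases each, because index hopping can make one library's enriched sequences look like a weak motif in another. Remove free primers and adapter dimers thoroughly, and check the i5 orientation for your sample sheet.

For diversity, add staggered spacers of 0 to 7 bases before the flank, mixing them across the pool, and spike in about 10% PhiX. If the libraries are already made, start with 20 to 30% PhiX or share the lane with diverse libraries, and load conservatively. Your facility may also offer dark cycles through the flank.

Quantify the final pool by qPCR, allow enough cycles to cover the spacer, flank and whole random region, and check the balance with a small run first.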